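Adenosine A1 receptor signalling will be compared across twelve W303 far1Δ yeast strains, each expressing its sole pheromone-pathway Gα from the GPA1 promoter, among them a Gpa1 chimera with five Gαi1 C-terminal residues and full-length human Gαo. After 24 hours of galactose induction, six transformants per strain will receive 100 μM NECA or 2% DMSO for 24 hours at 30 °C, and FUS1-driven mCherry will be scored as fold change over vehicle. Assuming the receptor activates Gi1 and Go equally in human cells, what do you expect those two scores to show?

I start with what drives FUS1, which is free yeast Gβγ. Each Gα must therefore hold Gβγ quiet at rest as well as release it when the receptor is activated. The chimera is about 99% Gpa1 and keeps its native Gβγ interface. Full-length Gαo has to fold, reach the membrane and bind a foreign partner, and sharing a promoter guarantees none of that.

How much leakage would matter? As a rough illustration, if the chimera rests at 3% of maximum output and reaches 60%, it scores twentyfold. If Gαo sequesters Gβγ less well and rests at 30%, it cannot exceed about threefold, even with perfect receptor coupling. Mammalian Gα subunits generally substitute imperfectly for Gpa1, so I find that scale of difference plausible. Because far1Δ prevents arrest, leaky cells keep growing and accumulate stable mCherry before NECA even arrives.

Could saturation equalise the scores instead? NECA at 100 μM should occupy nearly all accessible receptors, and 24 hours far exceeds mCherry's roughly hour-long maturation. That could bring the stimulated signals closer together, but it leaves the unequal denominators untouched.

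I expect a clear response from the Gαi1 chimera and a much smaller fold change from full-length Gαo, possibly near one, despite equal coupling in human cells. That apparent preference would come from strain construction. I would inspect raw vehicle and NECA fluorescence alongside receptor-free controls, and compare Gi1 with Go using matched five-residue Gpa1 chimeras.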